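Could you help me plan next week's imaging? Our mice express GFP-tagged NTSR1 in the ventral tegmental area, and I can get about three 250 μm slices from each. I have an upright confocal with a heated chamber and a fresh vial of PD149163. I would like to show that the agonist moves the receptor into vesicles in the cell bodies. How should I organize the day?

Get some SR48692 first, because your most important step comes before the microscope. Sectioning probably releases the tissue's own neurotensin. With standard recovery, some receptors will already be in vesicles when you start, leaving less for your agonist to do.

Cut in carbogenated sucrose solution at 4 °C. Give the slices 30 minutes at 33 °C in that solution plus 1 μM SR48692, then keep them at room temperature with the antagonist still present. When you are ready for a slice, move it into drug-free ACSF at 31–34 °C and take your starting stack. Add 10 μM PD149163 and collect four more stacks, 15 minutes apart.

You may worry about bringing a blocker into an agonist experiment, but it is reversible, and this dose still produces clear internalization. Score each slice against its own first stack. Expect divergence from untreated and continuously blocked controls by 15–30 minutes. If membranes are well labeled but the response lags, wash longer.

Evidence for the improvement is qualitative, so try the agonist on a few unprotected slices too.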